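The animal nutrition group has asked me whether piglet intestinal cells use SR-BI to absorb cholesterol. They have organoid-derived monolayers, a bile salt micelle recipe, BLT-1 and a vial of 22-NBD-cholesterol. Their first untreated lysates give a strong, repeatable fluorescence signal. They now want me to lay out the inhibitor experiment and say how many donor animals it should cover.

Choosing the tracer comes before counting donors. In micelle-fed Caco-2 cells, BLT-1 leaves NBD readings virtually intact yet lowers 21-methylpyrenyl-cholesterol uptake by upwards of 60%. Pig cells may differ, and even existing reports are mixed, so I'll test both probes against 10 µM BLT-1 and vehicle here. The responsive tracer's effect and between-donor variance will set the numbers.

NBD only becomes my passive reference after carrier, ezetimibe and transporter knockdown checks, because its entry can decline with concentrated ezetimibe in Caco-2 or SR-BI deletion in mouse macrophages.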